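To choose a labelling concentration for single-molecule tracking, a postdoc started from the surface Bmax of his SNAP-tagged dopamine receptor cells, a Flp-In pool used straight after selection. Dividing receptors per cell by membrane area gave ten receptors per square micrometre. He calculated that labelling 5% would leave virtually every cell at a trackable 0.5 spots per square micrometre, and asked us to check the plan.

Working from average density assumes that typical cells sit near it. Despite their shared locus and resistance, his could range from blank to overcrowded, depending on the receptor. With half negative, the others would average twice his intended density.

He should surface-label chilled cells to saturation alongside parental controls, scale background-corrected intensities to average ten, and choose labelling from that histogram. Pending this, he should calculate trackable yields for negative fractions f of 0, 0.25 and 0.5, with expresser densities averaging 10/(1 − f) and coefficients of variation spanning 0.35 to 1.5.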